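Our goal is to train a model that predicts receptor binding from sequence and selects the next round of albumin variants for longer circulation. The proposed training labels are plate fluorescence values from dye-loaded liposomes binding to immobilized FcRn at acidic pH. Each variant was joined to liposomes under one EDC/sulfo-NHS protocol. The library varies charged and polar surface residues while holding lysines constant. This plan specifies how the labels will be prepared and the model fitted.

Remeasure the library through one defined attachment site before fitting anything. Fixed lysines do not make random coupling uniform. Other substitutions probably shift yield and orientation, so the model could learn conjugation behavior and reject good binders. Cross-validation would not expose this, because held-out labels share the bias.

1. Produce the parent and all variants with a common terminal Avi-tag positioned away from the FcRn interface.
2. Biotinylate with BirA, purify away free biotin, and require near-complete labeling in a neutravidin gel shift.
3. Using a single lot of neutravidin liposomes, titrate from roughly 1–4 nM protein at 1 µM total lipid. Select one molar loading at or below the peak.
4. Subtract each variant's blocker-only signal and normalize to the parent.
5. Fit and cross-validate a regularized regression on these values, treating them as avidity scores.

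Variants with only a negative EDC result will be coded as missing rather than as nonbinders. The prevalence of this artifact is unknown, so we will plot old against new scores and examine disagreements by SPR with free albumin.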